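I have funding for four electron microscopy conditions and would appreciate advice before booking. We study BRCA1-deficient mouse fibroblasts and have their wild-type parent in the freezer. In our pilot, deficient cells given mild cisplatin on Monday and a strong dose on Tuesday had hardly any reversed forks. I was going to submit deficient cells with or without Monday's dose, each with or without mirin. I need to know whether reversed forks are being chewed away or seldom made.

Thaw the parent line and give it your two mirin slots. Submit wild-type and deficient cells, each with Tuesday's dose alone or both doses. Wild-type cells protect reversed forks, so a decline there points to less formation. They also adapt less strongly, so budget for repeats.

Your original layout could show rescue under either explanation. Besides protecting regressed arms, mirin lowers the number of visible gaps behind forks, and it may turn repriming forks toward reversal. Evidence for that redirection is thin, but your layout cannot exclude it.

Let fibers answer the degradation question. Under identical dosing, use 20 minutes of IdU followed by 60 minutes of CldU with cisplatin, and measure IdU in two-color tracks. Deficient cells given only Tuesday's dose are your positive control and should lose about a third of their tract length unless mirin is added.

Tally internal gaps on the micrographs too, ignoring junctional ones. After both doses, preserved tracts, more gaps and lower wild-type reversal favor "seldom made", and PRIMPOL knockdown should then bring degradation back. Persistent, mirin-sensitive shortening favors "chewed away".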